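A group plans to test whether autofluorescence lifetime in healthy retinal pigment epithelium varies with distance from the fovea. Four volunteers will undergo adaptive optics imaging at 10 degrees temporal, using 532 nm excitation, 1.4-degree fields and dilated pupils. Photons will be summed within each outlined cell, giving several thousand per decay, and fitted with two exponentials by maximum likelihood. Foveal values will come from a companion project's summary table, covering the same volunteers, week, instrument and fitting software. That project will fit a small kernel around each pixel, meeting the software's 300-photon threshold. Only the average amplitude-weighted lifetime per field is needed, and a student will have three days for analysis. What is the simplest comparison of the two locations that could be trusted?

It is tempting to average our cell lifetimes and set them beside the foveal table. We have the same volunteers, week, instrument and software, which removes most worries about age, drift and hardware. Adaptive optics with confocal detection should limit lens fluorescence, and macular pigment absorbs little at 532 nm.

But would we be estimating the same quantity? Our decays will hold several thousand photons, while theirs may hold little more than 300. With so few, two exponentials are poorly constrained, and the amplitude-weighted lifetime is sensitive to errors in the short component. Maximum likelihood helps, but it can still be biased at low counts, and passing a software threshold doesn't show otherwise.

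We might hope that averaging a whole field rescues us. It reduces scatter, but any bias shared by the pixel fits survives. Because the method changes exactly where the location changes, we could see a convincing difference in all four volunteers with no biology behind it.

Could we just run their kernel on our temporal images? That would be better, but the fovea has less lipofuscin and is usually dimmer, so identical kernels could still give different counts and different biases. Nor can we work out a correction from their table alone.

What helps is that we need only one number per field. We can skip outlining cells, which would probably consume the student's three days, and the companion project will already have recorded the foveal photons.

So let's request their raw decays and process both locations with one script, pooling pixels into patches of the same several thousand photons, fitting with identical settings and averaging per field. We then report the four paired differences individually. Our one precaution is to secure access to those files before imaging starts.

We can be fairly confident that this removes the analysis mismatch, and we should expect the refitted foveal values to shift from the table, by an amount we can't predict, though labs have had mixed results on whether pooling produces such a shift. A consistent remaining difference would support a contrast between these two sites, though four people make it preliminary.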